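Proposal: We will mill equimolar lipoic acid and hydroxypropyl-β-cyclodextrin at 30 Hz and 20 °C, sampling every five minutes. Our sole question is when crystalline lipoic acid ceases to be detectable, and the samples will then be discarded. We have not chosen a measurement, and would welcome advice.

Review: The obvious methods both respond to crystal order, and tests with a common basis can be wrong together. Different tree-building programs, for instance, can all misname a bacterium when given one faulty sequence alignment.

Here the corresponding mistake would be to read vanished crystals as intact, complexed drug. Even short, cooled milling can cost about 40% of lipoic acid while the powder looks successfully complexed. But that misleads only someone who infers content or inclusion, and you will infer neither. A crystal is gone whether its molecules were included or destroyed.

Use calorimetry and powder diffraction as usual. Compare each sample with the unmilled mixture, and report the first time at which the drug's melting peak and reflections are undetectable.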